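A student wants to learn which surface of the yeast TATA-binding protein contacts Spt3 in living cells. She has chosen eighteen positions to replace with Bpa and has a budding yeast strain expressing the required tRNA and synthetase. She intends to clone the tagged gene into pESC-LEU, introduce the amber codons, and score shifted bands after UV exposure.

1. What could make her overlook real contacts?

The vector carries a leucine tRNA gene, beginning 463 nucleotides before LEU2, that reportedly weakens Bpa incorporation considerably. Other LEU2 vectors may carry it too.

2. What should she do before cloning?

She should confirm that HpaI and SfoI cut only in that gene, remove the intervening piece, and religate. She should then sequence the junction and test growth without leucine.

3. How much improvement should she expect?

The evidence gives no figure. She can find out by testing one amber mutant on both backbones.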